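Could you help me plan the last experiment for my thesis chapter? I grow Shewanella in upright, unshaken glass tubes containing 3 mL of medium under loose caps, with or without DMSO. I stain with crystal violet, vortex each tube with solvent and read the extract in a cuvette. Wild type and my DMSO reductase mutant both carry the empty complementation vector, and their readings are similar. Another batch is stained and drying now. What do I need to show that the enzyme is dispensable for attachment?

Each cuvette reading adds together two populations: the band at the meniscus and the film at the oxygen-poor base. DMSO may affect mainly the base, while an empty vector can thicken the band enough to conceal that response. If the base supplies a tenth of the untreated signal, tripling it raises the total by only 20%.

1. Photograph the drying tubes from the side and below, and score band and base individually before adding solvent.
2. Repeat with plasmid-free wild type and mutant beside the vector strains, all with and without DMSO. Choose the base as your primary measure beforehand.
3. If bands are heavy or uneven, cover just the base with a measured volume of 30% acetic acid. Collect it after 15 undisturbed minutes, then extract the wall.
4. Read at 590 nm and calculate each amount as (absorbance − matching blank) × dilution factor × extraction volume. Compare DMSO responses between strains by region.

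This split extraction is unvalidated. Check that the base clears, the band survives and the fractions add up to parallel whole-tube extracts. Otherwise, quantify the base from images.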